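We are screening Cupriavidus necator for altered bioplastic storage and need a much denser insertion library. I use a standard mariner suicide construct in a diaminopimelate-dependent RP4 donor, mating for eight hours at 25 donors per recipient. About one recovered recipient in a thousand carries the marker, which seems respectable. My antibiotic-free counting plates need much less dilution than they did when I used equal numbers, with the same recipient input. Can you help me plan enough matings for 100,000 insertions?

The telling detail is that your antibiotic-free plates need less dilution. You are recovering fewer living recipients when you add donors, and your one-in-a-thousand figure describes only those that remain. Competition could contribute, but I suspect lethal zygosis. Standard suicide constructs provide no entry exclusion, so a cell that already has the DNA keeps being engaged by donors and may die. Multiplying these matings would repeat that waste on every filter.

First, and most importantly, give the construct RP4's exclusion gene, trbK, with a promoter and ribosome-binding site that function in Cupriavidus. These few hundred bases must be transferred, because the protein has to be made in the cell it protects.

Second, decide where it goes. The established position is within the transposon, where it remains and could influence fitness or subsequent RP4 crosses. If you need neutral insertions, test a backbone placement alongside it. That should protect only transiently, and it may not work.

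Third, remove or methylate sites recognised by your strain's restriction enzymes, and avoid any CRISPR targets. Otherwise cells can lose the gene before expressing it while donors continue to engage them.

Fourth, run the original and modified constructs in triplicate at 1:1, 10:1 and 25:1, always with the same recipient input and mating time. Include filters without donors. The host range of protection is unknown, and editing gains beyond 10:1 have not been established, so this pilot is essential.

Fifth, plate without diaminopimelate and count both total and marked Cupriavidus. Survival equals viable recipients after mating divided by viable recipients on the donor-free filter. If trbK restores the survival lost at high ratios, repeated mating is the likely cause. If losses persist, cut the ratio or duration. Rank conditions by marked cells per filter.

Finally, optimise transposase expression, as shielding may only prevent yield from dropping. Measure unique insertions per filter, divide 100,000 by that number, and add spare filters to cover overlap.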